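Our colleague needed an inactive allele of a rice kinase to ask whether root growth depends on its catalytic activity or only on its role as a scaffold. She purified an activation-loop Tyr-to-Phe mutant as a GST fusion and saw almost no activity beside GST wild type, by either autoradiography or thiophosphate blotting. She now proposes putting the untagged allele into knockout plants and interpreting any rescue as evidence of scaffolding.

**Review**

The scaffolding inference requires the allele to be inactive in rice, yet both assays describe only its GST fusion. A mutant of this kind can be active with MBP despite failing with GST, with no warning from wild type. Rescue could therefore come from ordinary catalysis. There is too little evidence to say how likely that is, but checking costs less than making transgenic lines.

She should first prepare wild type, this mutant and a catalytic-site dead control with both tags together, and also assay portions after tag removal. Using equimolar enzyme and linear time courses, she should determine (mutant rate − dead rate) / (wild-type rate − dead rate) for autophosphorylation and substrate phosphorylation in each format.

Only consistently near-zero values across independent preparations justify calling the allele inactive in vitro. If any format retains activity, she should use the verified catalytic-site mutant for the scaffolding question. The plants will need native-promoter expression, a wild-type rescue and comparable protein levels. Failed rescue by the tyrosine mutant alone could also mean disturbed regulation.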